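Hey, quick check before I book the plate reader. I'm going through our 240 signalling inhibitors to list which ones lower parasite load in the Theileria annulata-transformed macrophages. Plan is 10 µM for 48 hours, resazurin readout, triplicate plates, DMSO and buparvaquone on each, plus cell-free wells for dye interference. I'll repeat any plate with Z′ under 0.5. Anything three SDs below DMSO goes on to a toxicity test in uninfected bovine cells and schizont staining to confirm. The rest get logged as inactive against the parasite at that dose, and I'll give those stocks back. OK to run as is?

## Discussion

What could spoil the hits? Dye interference is covered by the cell-free wells. Triplicates and Z′ cover noise. General toxicity at 10 µM is likely for some inhibitors, but uninfected cells and schizont staining should help sort those out.

What about the negatives? Resazurin mostly reports the number and metabolism of the host cells. That is a reasonable proxy for parasite killing, because these macrophages need Theileria to keep proliferating. But you want compounds that lower parasite load. Does host growth fall in step with load? I see no reason it must. Each schizont contains many nuclei, and the number varies among happily dividing cells. A smaller schizont may still provide enough signalling to sustain its host for 48 hours.

Could a signalling inhibitor produce that state? Plausibly, yes. It might slow parasite replication while the host continues dividing. Load per cell would drop while resazurin stayed near DMSO. That compound would never reach your staining step.

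Would buparvaquone expose the gap? No, it shows that severe parasite damage registers in the assay. A good Z′ against that control says little about partial depletion. I can't predict how many compounds you would miss. I am fairly sure, however, that a normal signal can't justify logging one as inactive against the parasite. The missed compounds could also be the ones that best spare the host.

So I wouldn't run it quite as is. Book the reader, but add a matched plate set for all 240 compounds, fixed at 48 hours and stained for DNA and a schizont marker. Call load from parasite nuclei or schizont area per host cell, with resazurin as the viability measure. Hold on to the stocks until those images are scored.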